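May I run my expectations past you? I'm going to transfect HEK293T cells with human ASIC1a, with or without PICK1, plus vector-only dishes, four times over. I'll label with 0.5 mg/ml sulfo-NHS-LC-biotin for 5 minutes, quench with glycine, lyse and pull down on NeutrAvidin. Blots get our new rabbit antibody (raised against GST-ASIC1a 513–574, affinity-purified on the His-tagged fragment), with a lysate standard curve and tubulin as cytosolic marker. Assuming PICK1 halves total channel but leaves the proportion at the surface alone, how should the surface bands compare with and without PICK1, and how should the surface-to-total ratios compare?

Consider a channel sitting in the plasma membrane as the medium is removed. In ordinary labelling buffer at pH 7.4 to 8, it stays closed, with its large extracellular domain exposed. For five minutes the charged reagent reacts with accessible lysines, and then glycine ends the reaction. Could the channel move meanwhile? On ice, trafficking essentially stops, and even at room temperature only a small share should exchange in that time. Once tagged, it is recovered even if it is later internalised. The brief pulse may label only some surface channels, but PICK1 binds on the cytoplasmic side and is unlikely to alter that efficiency appreciably, let alone twofold.

A channel in the endoplasmic reticulum should meet no reagent unless its cell is damaged or active reagent survives until lysis. Because the internal pool can be large, substantial leakage would make the surface signal simply track the total. Short labelling and quenching make this unlikely, and the absence of tubulin from the pull-down would confirm it.

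After lysis, the channel is recognised through its C-terminal tail, which is also where PICK1 binds. Masking would require that association to survive SDS and electrophoresis, which it will not. The tail is also inside the cell during labelling, so it escapes biotinylation. Purification on the His-tagged fragment removes most anti-GST antibodies, and the vector-only dishes will reveal cross-reacting bands or endogenous channel, which should be minor beside the overexpressed protein.

The surface band with PICK1 should therefore be about half as strong as without it, for equal cell input and read against the standard curve. Since the total also halves, the surface-to-total ratios should be about equal. The weaker surface band would reflect less channel overall, with no change in the proportion at the surface.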